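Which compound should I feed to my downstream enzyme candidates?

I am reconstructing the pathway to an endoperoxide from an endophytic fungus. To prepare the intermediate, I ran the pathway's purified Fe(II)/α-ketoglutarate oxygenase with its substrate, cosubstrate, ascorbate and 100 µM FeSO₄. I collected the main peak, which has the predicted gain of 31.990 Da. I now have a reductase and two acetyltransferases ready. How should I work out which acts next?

Normally you would feed that peak to each candidate, but its mass does not establish that it is the intermediate. Free Fe(II), maintained by ascorbate, can open an endoperoxide and produce an isomer. The correct downstream enzyme might then look inactive because you gave it the wrong compound.

**First remake the intermediate without the iron supplement.** Keep chelators out of the oxygenase purification so that it brings its own metal. Mix roughly 10 µM protein with 250 µM substrate, 2.5 mM α-ketoglutarate, 4 mM ascorbate and 50 mM Tris-HCl at pH 7.5. Allow 2.5 hours at 30 °C and take some earlier samples.

Set up a matching reaction with 100 µM FeSO₄, plus a 1 mM EDTA control and a control lacking α-ketoglutarate. Turnover without supplementation does not mean the enzyme needs no metal, and even EDTA may fail to strip it. Avoid acid when quenching, and do not expect an EDTA quench to repair rearranged material.

Overlay the chromatograms at +31.990 Da and also at +47.985 Da. If adding iron swaps one peak for another of the same mass, your collected material is suspect. A mutant blocked at the following step, if you can get one, would supply a useful reference. If the products are identical, keep your current preparation. If nothing forms without iron, load and desalt the enzyme or add up to about one equivalent, choosing by which product forms rather than by conversion.

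Scale up the condition that protects the product. Support for this artifact is limited and partly inferred, so see whether an enzyme-free portion isomerizes with Fe(II) and ascorbate. Obtain NMR data and back them with palladium-on-carbon hydrogenolysis, which should add 2.016 Da, although the diol may rearrange or you may get an unusable mixture.

Then offer the verified compound to each candidate with its cofactor, including an enzyme-free blank and adding no iron.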